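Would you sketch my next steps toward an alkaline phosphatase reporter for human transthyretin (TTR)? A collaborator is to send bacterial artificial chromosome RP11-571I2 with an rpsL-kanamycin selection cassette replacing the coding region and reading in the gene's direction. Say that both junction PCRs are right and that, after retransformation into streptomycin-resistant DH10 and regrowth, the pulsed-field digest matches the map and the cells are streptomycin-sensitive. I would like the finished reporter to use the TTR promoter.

Use that clone for the exchange. At TTR in this bacterial artificial chromosome, reversing the cassette provides stable intermediates where the same-direction design fails. The purpose of reversal, though, is to obtain a clone that passes exactly the checks you describe. Whatever lies behind those failures, rebuilding yours would gain nothing.

Restore the recombination functions and introduce the phosphatase sequence facing with TTR, so that the gene's promoter drives it. Select with streptomycin and chloramphenicol, then finish normally by retransforming, repeating the digest, and sequencing the insert and both junctions.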